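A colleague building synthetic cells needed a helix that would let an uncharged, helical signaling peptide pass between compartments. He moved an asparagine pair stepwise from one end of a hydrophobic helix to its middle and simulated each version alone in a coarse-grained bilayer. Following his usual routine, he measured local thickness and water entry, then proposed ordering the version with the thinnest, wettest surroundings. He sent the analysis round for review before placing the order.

The order should wait, because this analysis may pass over the best helix. Water entry peaks when polar residues lie at intermediate depth, but the crossing barrier generally keeps dropping as they approach the midplane. There they lower lipid tail density without bringing in water, an effect that thickness and hydration capture poorly.

He needs at least a microsecond for each design and for a fully hydrophobic reference in identical bilayers, discarding any helix that stops spanning the membrane. The essential addition is the average count of tail beads within 2.0 nm of the helix laterally and 0.5 nm of the midplane vertically. Designs with the largest shortfall from the reference go first. Excess water, within 2.5 nm laterally and 2.0 nm vertically, settles near ties. Counts may differ by just a few percent, so he needs replica errors, and unresolved cases should go to the deeper pair.

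This ranking is an inference, and experience in other groups is mixed. He should test it by calculating barriers for the new favorites alongside his original wet choice.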